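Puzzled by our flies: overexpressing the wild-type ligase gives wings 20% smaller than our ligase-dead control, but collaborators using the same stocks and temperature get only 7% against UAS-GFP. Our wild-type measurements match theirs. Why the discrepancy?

The likeliest explanation is that your ligase-dead control has enlarged wings. Since the wild-type measurements agree, the difference lies in the denominators: if GFP wings are 100, wild type is 93 and your ligase-dead is about 116. Catalytically dead ligases often act as dominant negatives, binding substrates or partners and shielding them from the endogenous enzyme. Your 20% would then combine overexpression with partial loss of function.

The other possibility is that the baselines differ for unrelated reasons. The ligase-dead stock could have a background that gives bigger flies, or the GFP line could have slightly small wings.

To separate these, cross your driver to wild type, ligase-dead, UAS-GFP and the background strain side by side, ideally with all transgenes at the same landing site. Include each UAS line without the driver, match larval density, and measure about 20 wings of one sex per genotype across several vials. Enlargement only with the driver points to a dominant negative, which you can check by seeing whether ligase RNAi does the same. Enlargement without it points to background, so backcross. If only driven GFP is small, use UAS-lacZ.

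Meanwhile, compare your collaborators' raw GFP areas with your ligase-dead areas, and treat 7% as the better estimate of the overexpression effect.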